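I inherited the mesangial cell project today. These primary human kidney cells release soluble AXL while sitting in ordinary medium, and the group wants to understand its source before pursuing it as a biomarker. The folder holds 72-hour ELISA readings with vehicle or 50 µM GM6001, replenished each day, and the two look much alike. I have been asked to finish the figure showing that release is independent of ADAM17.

I cannot draw that conclusion yet. The generous dose and daily changes make the experiment look conclusive, but GM6001 can spare most slow, unstimulated shedding even when ADAM17 is required. BB-94 has the same weakness, so swapping drugs would not rescue the argument. Nobody knows whether the explanation is incomplete inhibition, an inaccessible compartment or an indirect effect of losing the protein.

What I need is ADAM17 depletion that lasts through collection. Since siRNA might fade, I will order two independent lentiviral shRNAs and run non-targeting, empty-vector and untransduced cells beside them. I will try magnet-assisted transduction at one infectious unit per cell on day 0. Puromycin goes in on day 2, near 1.2 µg/ml depending on my kill curve, and comes out on day 4. Fresh medium goes on at day 6, and I harvest on day 9. I need ADAM17 blots on both those days, taking care over nonspecific bands nearby.

My readout will be soluble AXL per cell, expressed as 1 − (knockdown ÷ non-targeting control), across at least three biological replicates and two isolates. Surface staining cannot replace this, because it may stay flat while shedding drops.

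I also want separate adenoviral TIMP-1, TIMP-2 and TIMP-3 cultures against empty virus. A fall confined to TIMP-3 would support ADAM17 without singling it out. TIMP-3 can trigger apoptosis, so I will titrate it and check caspase-3.

I am fixing my decision rule now. If both hairpins reduce release, the figure will say that release depends on ADAM17, leaving direct cleavage open. I will rule out a major role only if depletion is strong, release is unchanged and the confidence interval excludes a meaningful decrease. Poor knockdown or split results mean repeating the work.

There is little evidence on how far this drug problem extends across cell types, so I will repeat GM6001 in the same run and compare.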